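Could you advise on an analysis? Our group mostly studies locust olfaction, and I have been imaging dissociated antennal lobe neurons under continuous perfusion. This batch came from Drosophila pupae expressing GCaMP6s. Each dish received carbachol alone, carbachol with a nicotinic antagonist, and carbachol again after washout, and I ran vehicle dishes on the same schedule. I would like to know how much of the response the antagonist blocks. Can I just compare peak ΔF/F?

Yes, you can. I would hesitate with cultured migratory locust neurons loaded with AM dyes, since they quickly trap and pump out several of them. There I would suggest Cal-520 AM, confirmed with an ionophore. Your fly cells make their own protein indicator, so that loading problem does not apply.

Remove background and calculate (F − F₀)/F₀, using the resting fluorescence before each pulse as F₀. Percentage block is 100 × (1 − antagonist peak/first peak). Compare this with the same calculation in your vehicle dishes, and use the washout response to judge reversibility.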